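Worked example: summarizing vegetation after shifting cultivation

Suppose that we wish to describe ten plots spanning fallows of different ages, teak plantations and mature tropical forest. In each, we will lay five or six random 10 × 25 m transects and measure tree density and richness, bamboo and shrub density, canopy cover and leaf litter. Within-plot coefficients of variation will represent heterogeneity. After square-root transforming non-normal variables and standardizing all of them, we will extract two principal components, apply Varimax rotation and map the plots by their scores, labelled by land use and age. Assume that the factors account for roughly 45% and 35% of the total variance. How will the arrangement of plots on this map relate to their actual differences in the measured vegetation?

A tree, shrub or bamboo clump experiences almost nothing during this survey. It stays rooted while the tape is laid and stems are counted, with no transfer or storage to alter its state. Litter may be trampled, but only along a small part of each transect. The wait between plots matters more, since teak sheds its leaves in the dry season, opening the canopy and adding litter. Visits would have to straddle leaf fall to displace plots appreciably, and even then the map would reflect the values recorded.

Compression is another possible risk. Two components retain about 80% of the standardized variance, so two neighbouring plots could differ along the omitted 20%. That can affect individual pairs but is unlikely to overturn the broad arrangement.

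Scaling could also distort distances. Varimax itself is an orthogonal rotation and preserves them, but scaling scores to unit variance stretches the weaker component. For components carrying 45% and 35%, the relative stretch is the square root of 45/35, about 1.13, which is modest. It could be larger if those percentages are post-rotation shares of more unequal original components.

The map should therefore be a good approximation of the measured differences. Nearby plots will generally have similar vegetation and heterogeneity, while distant plots will differ substantially, in ways identified by the loadings. Distances represent standardized, partly transformed variables, and large separations are more dependable than the fine ordering of close neighbours.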